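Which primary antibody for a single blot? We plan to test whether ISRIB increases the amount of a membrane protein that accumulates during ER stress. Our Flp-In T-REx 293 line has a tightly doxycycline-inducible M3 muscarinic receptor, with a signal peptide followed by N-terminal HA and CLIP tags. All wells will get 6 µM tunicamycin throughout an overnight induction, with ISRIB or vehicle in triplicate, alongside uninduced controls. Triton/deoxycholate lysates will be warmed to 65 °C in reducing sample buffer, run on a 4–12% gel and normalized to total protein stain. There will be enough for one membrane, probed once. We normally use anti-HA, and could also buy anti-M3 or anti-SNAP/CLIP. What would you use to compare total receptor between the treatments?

The receptor will be made entirely in the presence of tunicamycin, so it should lack N-linked glycans, and much of it may remain in the ER. ISRIB should restore some translation during that stress and could also increase cell death. The antibody needs to report receptor equally well in both conditions.

Using HA assumes that the tag stays intact whatever happens to the cell. The epitope contains a caspase cleavage site, so unequal apoptosis could erase signal preferentially from one treatment. Here, however, HA follows a signal peptide at the receptor's N terminus. That places it in the ER lumen and later outside the cell, separated from cytosolic caspases. Molecules that fail to translocate could expose it, but those should be a small, rapidly degraded pool. This is a weak reason to abandon the usual antibody.

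Loss of glycosylation will change mobility, but HA recognition does not require a glycan. Tight induction also means there should be little older, glycosylated receptor to complicate the comparison. Signal peptide removal leaves the tag attached, and intracellular retention will not hide it in a denatured lysate. Tyrosine sulfation of a luminal tag is conceivable, but it requires passage through the late Golgi, and nothing given suggests a large difference between treatments.

Warming to 65 °C could aggregate some receptor, and the detergents could leave some misfolded material behind, but changing the primary would recover neither. Anti-SNAP/CLIP would report the same end of the protein using a reagent unfamiliar to the lab. Anti-M3 would add uncertain specificity to an experiment with only one membrane. The uninduced wells already provide a way to recognize background bands.

I would use the usual anti-HA, and I am fairly confident it is the best choice for this comparison. I would keep lysis cold and brief, with protease inhibitors, because detergent removes the barrier protecting the tag. I would also quantify all the induction-dependent signal at full length and above in an unsaturated exposure, normalized to total protein, so that aggregation is not mistaken for a change in amount.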